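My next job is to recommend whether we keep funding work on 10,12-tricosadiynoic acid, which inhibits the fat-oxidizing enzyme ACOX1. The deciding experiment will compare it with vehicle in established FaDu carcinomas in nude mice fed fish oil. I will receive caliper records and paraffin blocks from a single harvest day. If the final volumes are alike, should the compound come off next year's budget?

I must get the cancer cells in those blocks counted before recommending anything. In exactly this model and diet, the compound reduces non-necrotic cancer cells in sections although caliper size does not detectably move. Volumes alone would have me cancel an active drug.

I will request whole sections stained for the carcinoma marker pan-keratin, with blinded counts of positive cells outside necrosis. If differences follow tearing, I will request recuts. How closely such counts reflect total burden remains uncertain, so I will show volumes too. If intact treated sections hold fewer cancer cells, I will recommend continuing.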